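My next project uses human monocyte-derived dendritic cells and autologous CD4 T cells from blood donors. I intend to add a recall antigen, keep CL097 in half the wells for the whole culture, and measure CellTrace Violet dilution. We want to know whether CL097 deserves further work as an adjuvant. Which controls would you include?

Continuous CL097 exposure is what stands out. In mouse dendritic cell and OT-II cultures it suppresses proliferation, as does CpG1826, an effective adjuvant in mice. That is not established for human cells, so check for it.

Test antigen with and without CL097 under four treatments: vehicle, 40 μM L-NMMA, 10 μM indomethacin and both. These inhibit nitric oxide and prostaglandin synthesis respectively. Together they rescue mouse cultures best, although needing both might just reflect insufficient L-NMMA. If your vehicle wells show no suppression, drop the inhibitors. Otherwise, report every arm and keep CL097 until it has been judged in vivo.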